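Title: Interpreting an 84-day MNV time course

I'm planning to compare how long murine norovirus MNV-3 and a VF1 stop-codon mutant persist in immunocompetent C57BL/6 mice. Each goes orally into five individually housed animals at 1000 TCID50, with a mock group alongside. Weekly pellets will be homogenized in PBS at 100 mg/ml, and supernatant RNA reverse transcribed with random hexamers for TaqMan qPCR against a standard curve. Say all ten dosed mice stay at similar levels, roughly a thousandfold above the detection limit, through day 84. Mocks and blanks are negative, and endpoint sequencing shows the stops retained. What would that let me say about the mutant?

The first question is whether the signal could arise without continuing infection. An oral dose of 1000 TCID50 passes through the gut within days and could not supply steady, abundant RNA for twelve weeks. Cages and dissection tools could carry virus between animals, but individual housing and negative mocks and blanks argue against this. Takeover by wild-type virus or a revertant would also have replaced the stop codons in the endpoint sequence. A minor undetected variant could not account for shedding at the full wild-type level.

The handling steps could matter if they flattened a real difference. PBS releases stable norovirus particles from pellets, but also faecal nucleases and inhibitors of reverse transcription and PCR. Discarding the solids loses some bound virus, and RNA extraction loses a little more. These effects could lower absolute copy numbers, yet they would have to act very differently on the two viruses to conceal a large defect. Stops designed to be silent in the overlapping capsid frame leave the particle unchanged, so recovery should be alike. Random hexamers are essentially indifferent to a few substitutions, and a signal a thousandfold above the limit leaves ample room to see a decline.

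Finally, qPCR counts genomes, including those in noninfectious particles. That limits statements about infectious titre, but inert RNA would not be replenished in fresh pellets week after week without replication.

The result would therefore support the straightforward conclusion that the mutant establishes and maintains infection for at least 84 days, shedding viral RNA at levels similar to MNV-3, without reverting. Full-length VF1 is not required for persistent faecal shedding in immunocompetent C57BL/6 mice at this dose and route. The result leaves open subtler effects on early infection, tissue distribution or competitive fitness, which this time course does not measure.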